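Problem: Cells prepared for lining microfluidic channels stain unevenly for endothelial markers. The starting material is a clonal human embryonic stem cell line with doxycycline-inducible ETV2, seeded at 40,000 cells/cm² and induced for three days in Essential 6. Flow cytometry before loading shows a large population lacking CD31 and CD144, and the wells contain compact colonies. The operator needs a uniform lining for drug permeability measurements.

Likely cause: Essential 6 contains insulin, which can reduce purity during ETV2 induction. Simply withdrawing pluripotency factors does not make a medium suitable. Advanced DMEM/F12, ITS, N-2 and standard B-27 also supply insulin, so avoid them as substitutes. Investigate medium and density before transgene silencing.

Remedy:

1. Plate single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm², aiming for near confluence overnight.
2. Make the most important change by feeding plain DMEM/F12 containing nothing but 1 µg/mL doxycycline for three days. Tolerate the cell loss without adding supplements.
3. Rebuild numbers on collagen IV, starting at 30,000 cells/cm², in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is acceptable now.

Verification: This advice rests on few lines, all clonal with many transgene copies, and other laboratories report mixed outcomes. Before committing devices, try three densities alongside your Essential 6 condition and count the yield. On day 3, look for even cobblestones and more than nine in ten cells carrying both markers.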